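Maleimide labelling is supposed to put one dye on a protein's engineered cysteine. I've been reading that when the cysteine is tied up in a disulfide, overnight incubation puts dye on amines instead, and the resulting probe can still respond in binding assays. Evidently a good fluorescent signal says little about how many different products a reagent has made.

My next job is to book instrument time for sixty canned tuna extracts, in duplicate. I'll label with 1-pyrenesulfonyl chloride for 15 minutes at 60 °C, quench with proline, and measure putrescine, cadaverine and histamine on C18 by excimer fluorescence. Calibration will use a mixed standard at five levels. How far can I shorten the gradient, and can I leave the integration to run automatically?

Both decisions assume that tagging turns each compound into one thing. Where a molecule offers a reagent alternatives, its signal may be spread among several. Histamine, with its ring nitrogens, is my equivalent of the protein. Three automatic windows would miss part of it, and a hurried gradient could push another part into cadaverine's total. Unlike the misplaced dye, however, these products all report what I want to measure, so I should keep them.

Even completely labelled, histamine can give three excimer peaks, far apart but with one doubly labelled mass, probably owing partly to ring tautomerism. The two linear amines give one each, making five. My first session therefore goes to single-amine standards at several concentrations and a reagent blank, read across the entire run. I can shorten the gradient only while cadaverine and the histamine peak just behind it keep a resolution of 1.5 or better. Then I'll give every confirmed histamine peak a window, have the software add them in standards and extracts, and book the batch using that run time, allowing extra injections for standard additions made before extraction, since calibrating tuna against pure standards alone can read low.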